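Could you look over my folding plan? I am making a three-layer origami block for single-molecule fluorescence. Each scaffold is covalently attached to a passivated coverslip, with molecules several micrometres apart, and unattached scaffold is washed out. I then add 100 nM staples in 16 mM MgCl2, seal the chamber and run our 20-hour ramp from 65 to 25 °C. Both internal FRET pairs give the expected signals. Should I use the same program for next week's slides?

Yes, keep your program.

Long ramps become a concern when origami folds free in solution. Folding can be over within a few hours, and the finished objects then seem to collect into multimers and aggregates while they stay warm. In that setting I would locate the folding temperatures by light scattering, hold only there and chill promptly.

Your scaffolds are fixed to the glass, much farther apart than they can reach, and you remove the loose ones. A finished block has no other block to meet. Shortening the ramp would therefore remove no aggregates, and you would have to validate a new program in place of one that works.

Prepare next week's coverslips at the same density, and wash thoroughly before adding staples. Seal the chambers well so that evaporation does not change the salt concentration. Run the 20-hour ramp, then rinse out spare staples with magnesium-containing buffer. Before collecting data, confirm as usual that spots are well separated, that each dye bleaches in a single step and that both FRET signals match your earlier slides.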